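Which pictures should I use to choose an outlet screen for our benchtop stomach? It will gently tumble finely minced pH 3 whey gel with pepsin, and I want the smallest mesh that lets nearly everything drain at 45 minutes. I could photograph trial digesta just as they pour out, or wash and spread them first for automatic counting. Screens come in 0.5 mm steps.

You are sizing an opening, so ask what will arrive at it in one piece. Cohesive solids can travel in bundles much wider than their constituents, and washing may dissolve that arrangement before anyone records it.

Your mince is sticky, and its bundles probably withstand mild tumbling. It can lodge on a mesh that equally fine pH 5 mince clears entirely. Washed samples would steer you towards too fine a screen.

Use the digesta as poured. Transfer them gently to a wide dish at 45 minutes and photograph immediately, adding nothing. Rock the dish slightly to identify pieces that move as one, and outline each such group whole. Shortlist screens wider than the largest groups. Since this imaging approach is unproven, confirm your choice by draining a separate, unrinsed digest through it.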